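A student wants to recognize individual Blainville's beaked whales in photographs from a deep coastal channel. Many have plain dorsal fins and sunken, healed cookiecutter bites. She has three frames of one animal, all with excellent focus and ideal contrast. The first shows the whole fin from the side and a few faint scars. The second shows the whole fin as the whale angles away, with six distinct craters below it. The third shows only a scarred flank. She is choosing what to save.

**Which frames should she save?**

She should save all three. Choosing only the classic side portrait would preserve an uninformative outline and lose the identifying marks. Craters can be clearer obliquely, probably because shading brings out their depth. Any frame with legible features is worth retaining, regardless of angle, range, or a missing fin.

**How should she grade the second frame?**

She should grade it twice. The body grade sums focus (1 excellent, 4 moderate, 9 poor) and contrast (1 ideal, 3 reasonable, 9 poor), giving 2, which is excellent. The fin grade adds angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed), giving 12, which is poor. Screening on that total would eliminate her best scar picture, so it applies only to fin matching.

**Can she assume that angled views will yield more matches?**

No. The advantage is a qualitative observation from another species. She should trace known scars through several surfacings to see where they become unreadable, then compare confirmed matches with and without oblique frames.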